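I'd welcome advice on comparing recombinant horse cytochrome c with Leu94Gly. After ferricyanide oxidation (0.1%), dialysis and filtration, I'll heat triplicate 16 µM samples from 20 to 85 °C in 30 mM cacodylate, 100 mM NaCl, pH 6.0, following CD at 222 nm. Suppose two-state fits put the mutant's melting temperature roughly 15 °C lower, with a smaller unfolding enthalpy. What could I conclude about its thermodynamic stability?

Replacing Leu94 with glycine removes packing between the terminal helices and weakens the C-terminal helix, so substantial destabilisation is expected.

Two-state fitting assumes equilibrium, whereas heated cytochrome c can aggregate. To explain the result, aggregation would have to shift the mutant's transition by 15 °C without any underlying loss of stability. That is unlikely at 16 µM, although it could distort the fitted enthalpy. Cooling and rescanning would check this.

Wild-type protein also melts near the top of this range, leaving little unfolded baseline. This could move its fitted midpoint by a few degrees and affect its enthalpy considerably, but should not erase the gap.

Finally, unfolding enthalpy rises with temperature. With a rough heat capacity change of 5 kJ/mol/K, melting 15 °C lower would itself reduce the enthalpy by about 75 kJ/mol, so the smaller value is not independent evidence of lost contacts.

The reasonable conclusion is that oxidised Leu94Gly is substantially less stable than wild type under these conditions, certainly in its resistance to heat and very probably in unfolding free energy at room temperature too. A numerical ΔΔG at 25 °C would require demonstrated reversibility, adequate baselines and a heat capacity change, or a separate chemical denaturation experiment.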